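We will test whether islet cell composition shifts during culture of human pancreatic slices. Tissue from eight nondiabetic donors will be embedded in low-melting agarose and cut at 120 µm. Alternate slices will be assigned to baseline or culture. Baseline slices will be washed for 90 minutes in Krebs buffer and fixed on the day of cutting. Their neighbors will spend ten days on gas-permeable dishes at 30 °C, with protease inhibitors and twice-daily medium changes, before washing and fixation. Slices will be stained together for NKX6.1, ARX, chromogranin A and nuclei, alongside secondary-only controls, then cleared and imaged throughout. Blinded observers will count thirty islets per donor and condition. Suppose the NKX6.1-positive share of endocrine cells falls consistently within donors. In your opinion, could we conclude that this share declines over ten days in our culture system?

The quantity we are following is the fraction of endocrine cells that stain for NKX6.1, so we should ask what could lower the count without changing the tissue. Thirty islets at roughly a few hundred cells each give us several thousand cells per condition. Variation between islets matters more than counting noise. If their shares scatter by roughly fifteen percentage points, each donor's difference carries about four points of sampling error, shrinking to about one and a half across eight donors. Alternating slices makes a consistent regional bias unlikely.

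Could antibodies run out or stall before reaching the center? They have at most about 60 µm to travel from either face, which is manageable with ordinary whole-mount incubations. Staining together, clearing and imaging the full depth further limit that risk, while secondary-only controls would reveal changing background. Degranulation could weaken chromogranin A, but cells begin with thousands of granules and would need to lose most of that signal to vanish from our denominator.

Now we compare timescales. Baseline slices get ninety minutes to recover, whereas cultured slices have ten days to shed injured cells. A damaged layer one cell deep on each face is roughly a sixth of the thickness, which is appreciable. However, both groups were cut alike, and preferential loss afterward would be a real change in these slices. Temporary suppression of NKX6.1 by preparation stress would tend to hide a decline. Oxygen shortage and digestion are restrained by the permeable dishes, cooler temperature, inhibitors and frequent feeding, and any remaining effect belongs to the culture system being tested.

Beta cells might die or lose NKX6.1 expression, or other endocrine cells might become more numerous. Each would lower the share, and the proposed conclusion does not choose among them.

I would accept, with fairly high confidence, that the NKX6.1-positive share declines over ten days in this system. The risk of a misleading result looks low, so we can proceed as planned.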